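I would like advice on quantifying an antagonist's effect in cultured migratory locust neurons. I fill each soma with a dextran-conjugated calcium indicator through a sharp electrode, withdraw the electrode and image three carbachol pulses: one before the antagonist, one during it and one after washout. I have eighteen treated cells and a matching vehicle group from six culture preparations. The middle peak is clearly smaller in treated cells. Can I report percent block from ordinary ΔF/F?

Yes, use ordinary ΔF/F and keep your present indicator. Locust cultures cause trouble when they are bulk-loaded with certain AM ester dyes, which they rapidly move into compartments and expel, making responses look too small. That is when switching to Cal-520 AM and testing retention with an ionophore is worthwhile. You injected a dextran conjugate directly into the cytosol, where it is well retained over a recording, so that loading problem does not apply.

Subtract background from each frame, take F₀ from the resting period before treatment, and calculate (F − F₀)/F₀. Measure each amplitude as the peak minus the level just before that pulse. For each cell, percent block is 100 × (1 − second amplitude/first amplitude).

Calculate the same quantity for the vehicle cells to account for any normal decline with repeated stimulation. Compare the groups with culture preparation as a blocking factor, and give the difference with a confidence interval. Report the third amplitude relative to the first to show how far the block reverses.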